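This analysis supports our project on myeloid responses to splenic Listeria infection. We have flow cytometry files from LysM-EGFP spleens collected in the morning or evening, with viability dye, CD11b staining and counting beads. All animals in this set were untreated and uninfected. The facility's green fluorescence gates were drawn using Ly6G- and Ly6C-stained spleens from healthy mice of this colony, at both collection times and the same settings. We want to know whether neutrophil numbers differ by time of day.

These data arise because the lysozyme promoter drives EGFP production in myeloid cells, leaving resting neutrophils bright and monocytes intermediate. Promoter activity can change with activation and maturity. In established splenic Listeria infection, the two populations can become so similar in brightness that a gate from healthy mice misclassifies them.

The animals in this set were never infected, and the gates were checked against surface markers in the same tissue and conditions. We will therefore use the facility's gates as usual.

1. We will review the routine instrument quality records and apply the usual compensation, so that fluorescence is comparable between sessions.
2. With collection times hidden from the analyst, we will exclude debris, doublets and dead cells, then select CD11b-positive events.
3. We will apply the saved EGFP-high gate to every file and count those events as neutrophils. The boundary will stay fixed across groups, because adjusting it by eye could create a difference.
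4. We will divide neutrophil events by bead events and multiply by the number of beads added to the tube. Dividing that result by the fraction of the spleen in the tube gives neutrophils per spleen. Absolute counts are the main outcome because percentages also move when other populations change.
5. We will compare log-transformed counts between morning and evening with Welch's t-test, treating each mouse as one observation. We will show every animal and report the ratio of geometric means with its 95% confidence interval.

The report will call the bright cells neutrophils and state that the counts describe uninfected spleen. No additional staining or pooling of populations is needed to answer this question.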